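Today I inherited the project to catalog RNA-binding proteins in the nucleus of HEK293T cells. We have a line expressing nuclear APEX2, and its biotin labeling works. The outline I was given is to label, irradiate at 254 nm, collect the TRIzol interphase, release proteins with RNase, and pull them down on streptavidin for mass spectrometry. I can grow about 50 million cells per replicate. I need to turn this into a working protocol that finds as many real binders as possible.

The change that matters most is to crosslink with 0.1% formaldehyde in place of UV. Streptavidin will keep only part of what the extraction delivers, so I need a generous first yield. UV gives far less protein, probably because most bound molecules never become linked. Plenty of interphase RNA would not reassure me, since a transcript needs only a few links to get there.

I'll finish peroxidase labeling first, because labeling fixed cells blurs spatial specificity. Then I'll fix in PBS for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes.

Each replicate goes into 1 mL TRIzol with 200 µL chloroform. I'll spin, keep the interphase, and repeat for three separations altogether. After methanol precipitation, I'll resuspend in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and heat at 95 °C for 20 minutes. Once it cools, it gets 2 µg RNase A/T1 for two hours at 37 °C and another 2 µg overnight. A final separation puts the released proteins in the organic phase, from which I'll precipitate them for the pulldown.

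Before committing full batches, I'll run equal fractions from formaldehyde, UV, uncrosslinked and no-RNase samples on one blot and measure my own gain. I want hnRNP C and SRSF1 to appear only after RNase, with histone H3 and actin missing. The case for purity rests on a few such markers, so I won't assume it holds for every protein or raise the dose.

In the analysis, I'll drop glycoproteins, which reach the interphase without RNA, and set cutoffs that maximize true-positive rate minus false-positive rate on reference lists. I'll filter gently against the uncrosslinked sample, since proteins with RNA recognition motifs can turn up there too.

Finally, formaldehyde may bring along indirect partners. Any hit I want to call a direct binder gets retested with UV.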